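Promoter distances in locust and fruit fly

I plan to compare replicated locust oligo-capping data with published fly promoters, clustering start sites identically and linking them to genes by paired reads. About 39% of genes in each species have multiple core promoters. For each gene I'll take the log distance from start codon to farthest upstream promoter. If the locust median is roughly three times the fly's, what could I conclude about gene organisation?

You could conclude that the upstream ends of locust genes are typically more spread out, with the outermost promoter lying about three times as far from the start codon as in the fly. This assumes that the threefold ratio refers to base pairs after back-transformation, equivalent to a difference of about 0.48 on a log10 scale.

Choosing the farthest promoter does favour long distances, since genes with more promoters have more chances to include a remote one. To create a species difference, however, that selection would have to act much more strongly in locusts. You apply the same rule and clustering to both species, and about 39% of genes have multiple promoters in each. For the remaining 61%, there is no choice to make. The median is also insensitive to a few extreme distances, and paired reads tie distant promoters to their genes. The selection rule is therefore an unlikely source of a threefold gap.

The distance you measure is genomic, so it includes both the 5′ untranslated sequence and any introns before the start codon. It need not mean that mature locust mRNAs have longer leaders. Longer introns are a plausible contributor, given the locust's much larger, repeat-rich genome. Overall, the two insects use alternative promoters in a similar proportion of genes, but locust genes span considerably more DNA between their outermost promoter and their coding sequence.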